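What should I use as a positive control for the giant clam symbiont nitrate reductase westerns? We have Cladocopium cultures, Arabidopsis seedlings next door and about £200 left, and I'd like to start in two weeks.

Use nitrate-induced Arabidopsis seedlings. They are nearly free, give a band at about 100 to 110 kDa, and suit most antibodies against plant nitrate reductase, though check your datasheet.

Ask next door for seedlings 10 to 14 days old, give them 10 mM potassium nitrate for four to six hours in the light, and freeze the shoots in liquid nitrogen. Grind 100 mg into about 300 µl of SDS sample buffer with protease inhibitors, heat immediately, spin and load 5 to 15 µl. The enzyme degrades readily, so store one large batch as single-use aliquots at −80 °C.

That shows the blot works, but not that the antibody recognises the symbiont protein, so consider these too:

- Induce your Cladocopium, since Symbiodiniaceae growing steadily on nitrate can give little or no band. Starting now, give exponential cultures four days in nitrogen-free medium, split them between 500 µM nitrate and 500 µM ammonium, and harvest after three and six hours in the light. Your strain may need different timings. A band of the right size enriched on nitrate would make that extract your best long-term control.
- Ask whether your neighbours have the nia1 nia2 double mutant, which helps identify the plant band.
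- Buy purified plant enzyme only if the seedlings fail or you need a standard curve. Avoid the bacterial enzyme, which is a very different protein.

I would spend the money on protease inhibitors and glass beads for breaking the symbionts, and run a trial blot next week.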